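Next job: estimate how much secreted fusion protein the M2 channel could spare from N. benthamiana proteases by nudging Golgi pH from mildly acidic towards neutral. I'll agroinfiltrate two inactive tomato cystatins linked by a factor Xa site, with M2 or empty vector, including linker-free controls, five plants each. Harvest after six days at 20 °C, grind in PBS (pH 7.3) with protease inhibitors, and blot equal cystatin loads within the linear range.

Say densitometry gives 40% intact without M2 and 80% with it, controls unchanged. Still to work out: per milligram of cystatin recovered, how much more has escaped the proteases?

I'll follow the fusion from the ER through the Golgi to the apoplast. Cutting the linker turns it into single cystatins, which still count on the blot. Could acidity alone break it, so that I wrongly credit proteases? That would take 60% hydrolysis within six days at 20 °C and roughly pH 5–6.5. Ordinary peptide bonds are far too stable, and the factor Xa sequence, IEGR, has no labile Asp-Pro bond.

M2 might also change trafficking or protease maturation. Grinding whole leaf recovers soluble protein from both inside and outside the cells, so either would change why the fusion survives without changing my tally. Neutral buffer with inhibitors should limit further cutting.

Anything fully degraded or left in the pellet disappears from my denominator. To turn 40% into 80% by fragment loss alone, however, M2 would have to remove five-sixths of the free cystatin, which is hard to square with unchanged linker-free controls.

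Taking signal as proportional to cystatin mass, I get 0.8 mg intact with M2 against 0.4 mg without. About 0.4 mg more has therefore escaped cleavage per milligram of cystatin recovered, which doubles the intact share and cuts the cleaved share by two-thirds.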